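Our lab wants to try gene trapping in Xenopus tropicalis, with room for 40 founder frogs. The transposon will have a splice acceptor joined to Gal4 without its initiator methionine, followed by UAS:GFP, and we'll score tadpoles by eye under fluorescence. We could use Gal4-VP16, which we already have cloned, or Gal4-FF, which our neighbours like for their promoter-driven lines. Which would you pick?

Notice that the recommendation comes from constructs in which the protein is made on its own, whereas yours makes it only as an appendage to something else. A muted part that performs well when free and plentiful can be inadequate when encumbered and scarce, probably because its output no longer clears the detection limit.

That is the suggested reason why Gal4-FF can produce no lines in small zebrafish screens built like yours. I can't say that frogs behave likewise, but if they do, you would rear 40 animals to maturity and overlook the traps they carry.

I'd pick Gal4-VP16. The harm that Gal4-FF is meant to prevent hasn't been apparent with Gal4-VP16 fusions in fish, even bright ones. To settle it for frogs, inject equal doses of the two vectors into siblings, each with and without transposase mRNA. Photograph the tadpoles at one stage and one exposure, and count malformations. A usable vector should give plenty of fluorescent cells, and only with transposase. Unless Gal4-FF matches that brightness, raise the brightest healthy Gal4-VP16 tadpoles.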